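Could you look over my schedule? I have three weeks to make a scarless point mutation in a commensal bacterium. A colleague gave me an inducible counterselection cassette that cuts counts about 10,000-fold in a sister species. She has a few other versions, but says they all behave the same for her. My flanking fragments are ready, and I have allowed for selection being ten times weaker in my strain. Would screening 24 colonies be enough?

First, get her other versions, sequence them all, and compare them at your locus in your strain. Versions that tie in her species can differ a thousandfold in yours through one repressor residue, so your tenfold allowance does not cover the risk. Evidence beyond oral streptococci is thin, but plating will tell you.

Plate several clones per version with and without inducer, and divide uninduced by induced CFU/mL. Proceed with a ratio of at least 1,000 and healthy uninduced growth. Near one, you could need thousands of colonies, so switch versions. Leave time for all of them to fail.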